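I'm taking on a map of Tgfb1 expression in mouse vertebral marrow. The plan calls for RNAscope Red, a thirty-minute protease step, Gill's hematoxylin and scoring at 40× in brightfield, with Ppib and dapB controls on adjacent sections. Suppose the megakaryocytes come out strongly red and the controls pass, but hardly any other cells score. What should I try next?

Before changing any chemistry, I should think about where the blanks would be: exactly where the picture is darkest and most congested. A small amount of colour makes little difference to a spot that already absorbs much of the light. Weak signal can therefore be fully developed and still go unseen, while strong signal in open space looks fine.

Megakaryocytes offer lots of transcript in lots of cytoplasm. Their neighbours have thin rims around dark nuclei pressed against each other, and brightfield hides Tgfb1 dots there. I'd probably be undercounting, and might either report narrow expression or waste sections on longer protease treatments.

So the next thing to try is the same slides under a TRITC/Cy3 filter. The red deposit is itself fluorescent, and an ordinary mercury-lamp widefield will do. I'll pair each brightfield photograph with an exposure that reveals weak dots, adding a shorter one if megakaryocytes saturate. The dapB section gets identical settings, and I'll choose thresholds that pass fewer than 1% of its cells.

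I expect signal in many more cells, though I'll have to measure how many. I'll overlay the images, draw outlines from brightfield, leave dots on shared borders unassigned, and make every negative call from the fluorescence.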